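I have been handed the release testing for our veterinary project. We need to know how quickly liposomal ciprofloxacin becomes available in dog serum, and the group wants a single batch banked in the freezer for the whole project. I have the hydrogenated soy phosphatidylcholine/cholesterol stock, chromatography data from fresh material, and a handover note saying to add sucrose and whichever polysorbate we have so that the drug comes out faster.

I cannot treat the polysorbates as interchangeable. Polysorbate 80 gives agglomerated lipid after freezing despite sucrose, while polysorbate 20 and Brij 30 do not. The reason is unknown, so I would have to test-freeze any substitute.

I also need to ask what "faster" means. Freezing crystallizes the trapped drug and roughly halves its release rate, and surfactant mainly adds free drug at the start. If they want speed throughout, I should drop the frozen bank and use 0.2–0.4% polysorbate 20 under hypotonic conditions.

If a burst suits them, I will pilot 0.05, 0.1 and 0.2% polysorbate 20 with 12.5 mg/mL drug and 90 mg/mL sucrose. After thirty minutes, 1 mL portions go into liquid nitrogen. I will thaw at room temperature, vortex, watch half an hour for deposits or clouding, and assay promptly.

My burst is R0, the starting percentage free. With the thirty-minute value, 100 × (R30 − R0)/(100 − R0) gives release from the remainder. The evidence is thin and dog serum may differ, so I need unfrozen and surfactant-free frozen controls.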